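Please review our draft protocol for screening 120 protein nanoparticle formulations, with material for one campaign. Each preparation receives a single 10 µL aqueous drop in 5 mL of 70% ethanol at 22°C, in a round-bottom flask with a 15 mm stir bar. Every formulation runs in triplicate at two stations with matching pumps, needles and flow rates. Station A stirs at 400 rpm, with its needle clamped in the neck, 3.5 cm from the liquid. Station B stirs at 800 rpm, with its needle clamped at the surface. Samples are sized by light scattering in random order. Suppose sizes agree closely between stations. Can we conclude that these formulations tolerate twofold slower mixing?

I need to know whether halving the stirring speed really halves the rate at which this drop mixes. Matching pumps and needles take care of delivery rate, and random sizing order handles instrument drift. Adding 10 µL to 5 mL changes the bulk composition by only 0.2%, so the particles should form mainly during the drop's first encounter with ethanol, probably within a fraction of a second.

A 15 mm bar has a tip speed of about 0.31 m/s at 400 rpm and 0.63 m/s at 800 rpm, with slower flow at the surface. At station A, though, the drop falls 3.5 cm and arrives at about 0.83 m/s, faster than either bar tip. It is about 2.7 mm across, so its impact timescale is around 3 ms, compared with 150 ms for one turn of that bar. Its Weber number is several tens, enough to crater the surface and drive the protein solution into the bath. At B, the drop enters with almost none of that momentum.

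Is the impact energy still too small to matter? The fall supplies about 3 µJ. If I assume it dissipates in 100 µL over 30 ms, that gives roughly 1 W/kg. Taking a power number near one, stirring averages about 0.05 W/kg at A and 0.4 W/kg at B. These are crude figures, but the impact could clearly make up the whole intended difference. Surface tension gradients will also mix the liquids at both stations, which does nothing to restore the contrast. With only one drop, all the protein experiences these entry conditions, and triplicates simply repeat them.

I therefore could not read matching sizes as tolerance of twofold slower mixing, because there is a substantial risk that A initially mixes as fast as B. Before committing the material, I would lower A's needle to the surface, setting both heights with the stirrers running. I would then report agreement as tolerance of 400 versus 800 rpm in this geometry, since mixing time need not scale directly with stirring speed.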